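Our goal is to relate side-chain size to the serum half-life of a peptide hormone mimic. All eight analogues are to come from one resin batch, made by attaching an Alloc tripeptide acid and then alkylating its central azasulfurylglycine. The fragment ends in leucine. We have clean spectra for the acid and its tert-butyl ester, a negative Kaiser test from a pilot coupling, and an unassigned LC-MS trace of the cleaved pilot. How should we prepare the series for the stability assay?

The sulfonyl-bound hydrazide nitrogen still carries hydrogen when this acid is activated. Consider what that means for the data.

The activated fragment can couple whole, cyclize to a soluble sulfahydantoin, or break up and leave only its N-terminal residue on the resin. The first and third routes both consume amine, so the Kaiser test cannot separate them. The third can dominate, and it removes the very position you want to vary. Half-lives from that material would say nothing about your side chains.

Mass does separate the routes. Losing azasulfurylglycine and leucine subtracts 94 + 113 = 207 Da, with Alloc retained. Any sulfahydantoin should be in the filtrate, 18 Da below the acid. Look for both, because the evidence covers only one family of peptides.

Deprotonation of the nitrogen is the likely, though unproven, trigger. It follows that you need a substituent there during coupling, which must come off while the N-terminus stays blocked. Fmoc paired with Alloc meets both requirements. Work at room temperature except where noted.

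1. Stir the ester with Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4 equivalents) in aqueous dioxane for 1 hour at 0 °C, then 18 hours at room temperature. Purify by chromatography.
2. Release the acid with 1:1 TFA/dichloromethane for 1.5 hours.
3. Couple with acid, DIC and HOBt (1.25 equivalents each) in DMF for 18 hours, then cap with acetic anhydride.
4. Apply 20% piperidine in DMF twice for 30 minutes.
5. Alkylate each portion with an arylmethyl bromide and 40% aqueous tetraethylammonium hydroxide (3 equivalents each) in DMF for 18 hours. Expect half to three quarters to be monoalkylated.
6. Remove Alloc with Pd(PPh3)4 (0.2 equivalents) and dimethylbarbituric acid (7 equivalents) in 3:2 dichloromethane/DMF, twice for 2 hours. Wash with 0.5% sodium diethyldithiocarbamate before elongating.

Check cleaved samples by LC-MS after steps 3 and 5, and purify each finished analogue before assaying it.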